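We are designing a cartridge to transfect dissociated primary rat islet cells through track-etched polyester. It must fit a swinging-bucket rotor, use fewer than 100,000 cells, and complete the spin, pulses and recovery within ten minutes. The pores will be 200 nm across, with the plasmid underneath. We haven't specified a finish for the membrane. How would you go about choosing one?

Start from your ten-minute limit. It means that the cells must fit closely against a material they have only just met. In any process that hurried, transport to a surface and adhesion to it are separate problems, and solving the first can disguise a failure of the second.

Your rotor will handle the transport, but the finish may decide whether cells close off the pores in time. If they don't, uptake will be low, and you could waste scarce islets redesigning electrodes or decide that primary cells are unsuitable.

The relevant knowledge comes from INS-1 cells on polycarbonate, where the finish matters greatly despite centrifugation. Bare, polyvinylpyrrolidone-coated and even fibronectin-coated membranes deliver very little plasmid, and thin alumina delivers far more, probably by promoting an early seal. You have different cells and a different polymer, so treat alumina as the leading candidate until you have tested it.

Have some polyester coated with about 12 nm by atomic layer deposition at 90 °C, and inspect the pores, which should be roughly 24 nm narrower. Compare it with untreated and fibronectin-treated pieces, using one islet preparation and the cartridge's true spin-to-pulse delay. Include INS-1 cells on alumina-coated polycarbonate as a positive control. Measure labelled plasmid immediately, then expression and cell number at 48 hours, and specify the finish that leaves the most expressing cells.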